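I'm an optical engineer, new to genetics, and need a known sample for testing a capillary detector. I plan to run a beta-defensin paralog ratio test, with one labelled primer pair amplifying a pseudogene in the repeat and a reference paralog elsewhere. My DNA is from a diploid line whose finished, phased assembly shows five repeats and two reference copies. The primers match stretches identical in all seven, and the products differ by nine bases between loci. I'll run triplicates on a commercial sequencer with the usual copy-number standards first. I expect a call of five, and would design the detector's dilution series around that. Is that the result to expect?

What should the peaks show? Five test copies against two reference copies give a ratio of 2.5. Doubling that gives five per diploid genome. The assembly is finished and phased, so I have little reason to suspect collapsed repeats or a count from only one chromosome.

Could a copy be present but fail to amplify? A variant under a primer could do that, but all seven sites match. Could the shorter product amplify better? It might, slightly. Nine bases is a small difference, though, and the standards carry the same two products. Calibration should absorb a consistent bias. Both products also share one labelled primer, so dye brightness cancels.

Could something else add to a peak? Related pseudogenes exist elsewhere in the genome. To interfere, one would have to amplify well and give almost the same length. With an established primer pair, I consider that unlikely, and a shared contribution would also affect the standards. What about test and reference strands pairing with each other? That can create extra bands on a native gel. A sequencer separates denatured strands, so it shouldn't matter here. Nine bases is also easily resolved, even with the extra base that the polymerase can add.

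Can the assay tell five from its neighbours? Four and six give ratios of 2 and 3, each 20 percent away. A single reaction can stray, but calibrated triplicates should usually separate them. Could the cells have changed since sequencing? That is possible in culture, but nothing here suggests it. Your commercial run would also expose a discrepancy before your own detector is involved.

Yes, I expect a call of five, with good confidence. The raw peak area ratio should be near 2.5, without necessarily matching it exactly. Go ahead with the sequencer run and design the dilution series as planned.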